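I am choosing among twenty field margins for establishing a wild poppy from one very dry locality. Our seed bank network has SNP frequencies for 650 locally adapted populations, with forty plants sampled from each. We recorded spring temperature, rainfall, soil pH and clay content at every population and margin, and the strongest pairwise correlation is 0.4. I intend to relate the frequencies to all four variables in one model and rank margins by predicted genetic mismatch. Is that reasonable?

Yes, use the joint model. Fitting variables separately becomes attractive when only a few dozen populations are available to untangle correlated predictors, leaving joint coefficients noisy. You have 650 populations for four modestly correlated variables, so their effects should be well resolved, and separate fits would double-count needlessly.

Standardize the variables, scaling the margins identically, and fit one latent factor mixed model. Take its effect matrix B for all L SNPs and calculate the geometric offset dᵀBᵀBd/L, where d is each margin's environmental difference from the source. Favor the smallest offsets.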